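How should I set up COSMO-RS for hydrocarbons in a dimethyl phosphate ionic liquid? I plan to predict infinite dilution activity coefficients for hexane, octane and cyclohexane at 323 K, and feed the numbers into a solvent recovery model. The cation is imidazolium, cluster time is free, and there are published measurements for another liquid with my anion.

Best answer: You need absolute numbers from a calculation in two stages, and you can choose how refined the first will be. When the second stage is an approximate, fitted model, improving its input may only move the error around. Free computing makes it easy to pick the most elaborate option without asking whether it helps.

Here the quantum chemistry feeds an interaction model, which is probably the tighter limit on accuracy. If your activity coefficients come out too high, the hydrocarbons will look easier to remove than they are, and you will undersize the recovery step.

That can happen in the related diethyl phosphate liquids. For hydrocarbons, the cheapest level, BP-SVP-AM1, tends to come closest, though low. BP-TZVP falls lower still, and BP-TZVPD-FINE can put alkanes about ten times too high, despite being best for alcohols, ketones and ethers. Results differ between labs, and for your anion this is only a suspicion.

So run all three levels on the published liquid, generating ions and solutes at the level matching each parametrization. If the ions are separate components, halve the coefficients unless the software already has. For each solute family, calculate the root mean square of ln(predicted/measured), and use the level with the smallest value, even if it is the cheapest.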